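Two nucleotides separate some real RNA cuts from their mapped positions in Bacillus lacking RNase J1. The sequencing method captures only monophosphate ends, so a hydroxyl end stays invisible until an unidentified activity trims it into a form that can be caught.

A typing test for Staphylococcus aureus CC398 uses three DNA variants to identify livestock strains. An animal lineage in China lacks that signature and is reported as human, so livestock association is undercounted. In each case, a test for one version stands in for the whole category.

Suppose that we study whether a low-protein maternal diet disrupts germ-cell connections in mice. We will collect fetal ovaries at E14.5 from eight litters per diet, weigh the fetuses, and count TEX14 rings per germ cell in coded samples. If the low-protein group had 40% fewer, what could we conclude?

Again, a single identifying feature supplies a total, and members without it will drop out unnoticed.

| Case | Feature required | Form missed |
|---|---|---|
| RNA mapping | Monophosphate | Untrimmed hydroxyl end |
| Bacterial typing | Three variants | Regional lineage |
| Bridge counting | TEX14 | Immature bridge |

Like the RNA end, and unlike the lineage, a bridge can become detectable with time. If the diet slowed maturation, an intact set of bridges could look depleted. Whether it does so is unknown, so you could conclude only that fewer bridges carry TEX14.

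In normal ovaries, TEX14 coverage climbs from about half of RacGAP-positive bridges at E12.5 to about 90% at E14.5, enough for a delay to explain the whole result. To distinguish the possibilities, co-stain both groups and count RacGAP rings joining germ cells with TEX14 hidden. Then score TEX14, including partial rings. Lost bridges should lower the RacGAP count per germ cell, whereas delayed maturation should lower the TEX14-positive fraction.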